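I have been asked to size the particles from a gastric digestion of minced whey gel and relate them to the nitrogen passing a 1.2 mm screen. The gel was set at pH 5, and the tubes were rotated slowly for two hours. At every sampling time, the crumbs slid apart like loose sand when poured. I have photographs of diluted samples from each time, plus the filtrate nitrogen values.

Can I trust pictures taken after dilution? They mislead when a sticky mince, such as whey gel set at pH 3, forms clumps that survive rotation and lodge on the screen. Dilution breaks those up, so I would need pictures of untouched digesta. But these crumbs slid apart at every sampling time, which means the screen met individual fragments, just as the camera did. I will use the photographs I have, calculate each diameter as 2√(area/π), and compare the share of area below 1.2 mm with the percentage of nitrogen passed.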